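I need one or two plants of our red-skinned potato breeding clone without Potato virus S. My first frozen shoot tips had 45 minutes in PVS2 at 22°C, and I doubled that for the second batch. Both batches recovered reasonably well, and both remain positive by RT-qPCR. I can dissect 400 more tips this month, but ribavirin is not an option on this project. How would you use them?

Go considerably longer, aiming for just 3–5% shoot regrowth after freezing. Ninety minutes probably still spares infected cells, and retreating to a very brief exposure is likely to reduce recovery without curing anything.

Spend 150 tips comparing 120, 135 and 150 minutes, as regrowth can crash within a quarter of an hour. Judge by organized shoots, because survival can be ten times higher.

Condition 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16. After PVS2 at 22°C, give them the essential hour on foil in liquid nitrogen. Rewarm in 1.2 M sucrose preheated to 40°C, leaving them 20 minutes at room temperature. Follow with 0.6 M overnight, then recovery medium, initially dark for a week.

Commit the remaining 250 tips to your chosen time. At an assumed one clean plant per 60 tips, about 180 gives a 95% chance of success, so you have some margin. These targets are only weakly established, so verify all plants by RT-qPCR at three months, and negatives again after three greenhouse months.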